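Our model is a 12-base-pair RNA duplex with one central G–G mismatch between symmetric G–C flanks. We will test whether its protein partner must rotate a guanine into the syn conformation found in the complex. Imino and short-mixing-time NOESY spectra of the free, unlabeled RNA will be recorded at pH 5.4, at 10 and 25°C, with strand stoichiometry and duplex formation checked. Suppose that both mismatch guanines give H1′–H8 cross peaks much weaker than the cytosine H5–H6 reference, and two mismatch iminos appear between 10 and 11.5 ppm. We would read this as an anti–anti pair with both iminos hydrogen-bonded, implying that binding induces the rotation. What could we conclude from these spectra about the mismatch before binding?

If the pair is stably anti–anti, I expect H1′–H8 distances near 3.7 Å, giving cross peaks about a tenth of the cytosine reference. A syn guanine, at about 2.5 Å, should rival that reference. So the proposed spectra fit anti–anti. Could a pair that already contains a syn guanine look the same?

The duplex and stoichiometry checks address hairpins and excess strand, and short mixing limits spin diffusion. Guanine should not be appreciably protonated at pH 5.4.

The symmetric flanks trouble me more. Syn–anti and anti–syn arrangements should have similar energies, so the guanines could trade roles. With fast exchange, each would be syn half the time and give roughly 40 to 50% of the reference volume, which is reduced but distinguishable from anti. With very slow exchange, I should find distinct, strong syn peaks. Between those limits, H8 and H1′ broaden, and the cross peaks of both guanines can fade badly even though every molecule contains a syn base. Two temperatures only 15 degrees apart could both lie in that range. Nothing stated about linewidths excludes this.

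Do the iminos settle it? Shifts of 10 to 11.5 ppm suit guanine iminos bonded to carbonyls, but also unpaired ones sheltered in a helix, especially when low pH slows solvent exchange. A syn–anti pair could show one bonded and one sheltered imino. Those lines could also survive while H8 broadens, because broadening depends on each proton's shift difference between states. Two iminos therefore establish neither two hydrogen bonds nor two anti bases.

What would separate the models is whether the weak cross peaks come from sharp, full-intensity resonances. I can check that in the planned spectra by comparing mismatch H8 and H1′ linewidths, intensities and other NOEs with those of stem guanines at both temperatures. Normal signals with anti-sized integrated NOEs would support anti–anti.

On the stated observations alone, I conclude that two mismatch iminos exchange slowly enough with water to be seen, while the glycosidic conformations remain unresolved. An interconverting syn–anti pair remains plausible, so I would not claim that binding induces the rotation.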